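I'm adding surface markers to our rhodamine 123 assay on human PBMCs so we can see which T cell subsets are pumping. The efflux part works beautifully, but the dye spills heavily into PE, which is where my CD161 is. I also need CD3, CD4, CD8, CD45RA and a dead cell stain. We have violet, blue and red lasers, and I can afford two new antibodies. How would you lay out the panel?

I'd move CD161 to APC and leave PE empty. Rhodamine spillover changes as cells pump, so compensation errors could distort precisely the CD161-high population you want to see.

My layout would be:

1. On the blue laser, read only rhodamine 123, at about 530/30.
2. On the red laser, use CD161 APC and CD8 APC-Cy7 or APC-H7.
3. On the violet laser, use CD3 BV421 or Pacific Blue, a fixable aqua dead cell stain, CD4 BV650 and CD45RA BV785.

Buy CD161 APC first. The other four markers are bright enough to swap positions, so keep whichever conjugates you own that fit, and spend the second purchase on any remaining clash, especially FITC or APC. Alexa Fluor 700 is another good slot. If you lack the violet conjugates or detectors, PE-Cy7 and PerCP-Cy5.5 are workable for these bright markers, as they receive much less rhodamine signal than PE.

Run the efflux first, then do the viability stain in cold, protein-free PBS and add antibodies for 20 to 30 minutes on ice. Keep cells cold and acquire promptly without fixing, since rhodamine is not fixable.

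Compensate using freshly loaded cells kept on ice, and include a CD161 fluorescence-minus-one control containing rhodamine. CD161-high CD8 cells make a handy internal positive control: they should become dim, but stay bright with verapamil.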